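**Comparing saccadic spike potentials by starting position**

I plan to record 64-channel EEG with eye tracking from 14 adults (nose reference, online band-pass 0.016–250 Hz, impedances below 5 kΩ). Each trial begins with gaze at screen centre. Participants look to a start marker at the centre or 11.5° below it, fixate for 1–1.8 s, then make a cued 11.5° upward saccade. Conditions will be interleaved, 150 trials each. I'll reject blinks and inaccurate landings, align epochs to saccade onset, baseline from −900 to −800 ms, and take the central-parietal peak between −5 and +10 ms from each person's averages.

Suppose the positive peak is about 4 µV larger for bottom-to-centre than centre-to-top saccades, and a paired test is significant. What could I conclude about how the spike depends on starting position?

Only the bottom-start trials contain an earlier downward saccade, so I would check what that leaves in the recording. Rotating the corneoretinal dipoles downward makes the central-parietal scalp negative relative to the nose, plausibly by tens of microvolts. Baselining would remove a constant offset, but your 0.016 Hz high-pass makes it decay with a time constant of about 10 s.

Over the 850 ms between baseline and spike, roughly 8% of that offset disappears. An offset of −50 µV would therefore produce about +4 µV of drift, matching your effect in size and direction. It would recur on every bottom-start trial, so interleaving and averaging would not remove it, and it could easily reach significance.

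Record in DC or invert the high-pass offline, and measure the spike against a local baseline, around −30 to −15 ms. Also check whether the conditions separate gradually before the spike.

As planned, you could not conclude that the spike depends on starting position, because filter drift could explain the whole difference.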